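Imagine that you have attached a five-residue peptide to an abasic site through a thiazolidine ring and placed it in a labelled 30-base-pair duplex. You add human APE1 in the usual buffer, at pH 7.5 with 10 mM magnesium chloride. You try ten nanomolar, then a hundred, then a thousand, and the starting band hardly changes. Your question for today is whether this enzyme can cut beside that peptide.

A gel like this arises because each lane reports what the enzyme does in one particular buffer. You varied the protein a hundredfold and never varied the magnesium, which is what chiefly holds this reaction back.

So run a second series under nucleotide incision conditions, at pH 6.8 with 0.1 millimolar magnesium chloride, and make sure stray EDTA does not swallow it. Now roughly twenty nanomolar enzyme should be saturating. Be patient, though, because a step after binding seems to be slow. Sample for forty minutes at thirty degrees, and expect half the adduct to go in fifteen to twenty. Your peptide and sequence may differ, so measure it.

What should you measure? Follow loss of the adduct band against enzyme-free and EDTA controls, since contaminating AP sites also yield product. Then label the 3′ end. True incision leaves the peptide on that fragment, slowing it relative to the AP product. You may say "resistant" only when both buffers fail with plenty of enzyme and time while ordinary AP DNA is cut.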